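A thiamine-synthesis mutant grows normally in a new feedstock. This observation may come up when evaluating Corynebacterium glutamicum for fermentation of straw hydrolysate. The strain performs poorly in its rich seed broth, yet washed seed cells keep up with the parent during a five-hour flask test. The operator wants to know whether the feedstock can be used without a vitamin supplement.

Approving the feedstock now could credit it with thiamine that came inside the seed cells, leaving a longer fermentation to stall. Poor seed growth does not prove empty reserves, since demand changes with the medium.

Regrow both strains in defined medium with thiamine titrated to restrict yield without reducing viability, keeping thiamine-rich cultures as controls. Repeat the flask test for longer, with and without added thiamine. If the depleted mutant alone falters and the addition restores growth, supplement the feedstock. Consider omitting the vitamin only if depleted cells match the parent over many generations.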